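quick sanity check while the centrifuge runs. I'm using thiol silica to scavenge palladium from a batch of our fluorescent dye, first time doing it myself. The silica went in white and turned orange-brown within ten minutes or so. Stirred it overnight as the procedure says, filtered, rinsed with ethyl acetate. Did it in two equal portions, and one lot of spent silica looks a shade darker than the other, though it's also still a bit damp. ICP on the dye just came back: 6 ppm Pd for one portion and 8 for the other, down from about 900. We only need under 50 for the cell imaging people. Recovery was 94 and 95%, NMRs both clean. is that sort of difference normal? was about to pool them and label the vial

Yes, that's normal, so go ahead and pool them. Going from 900 ppm to 6 and 8 is 99.3% and 99.1% removal, which is very good agreement, and both are comfortably under your limit. The orange-brown colour is what palladium bound to thiol silica looks like, and damp silica looks darker than dry.

The pooled dye will be about 7 ppm Pd. Put that on the label as a calculated value and record both ICP results in your notebook, in case the imaging people ask.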